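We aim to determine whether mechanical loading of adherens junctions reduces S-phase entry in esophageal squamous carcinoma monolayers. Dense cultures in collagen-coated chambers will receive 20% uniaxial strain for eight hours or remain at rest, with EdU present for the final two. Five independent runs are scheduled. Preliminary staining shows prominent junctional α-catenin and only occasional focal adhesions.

Strain may activate focal adhesion kinase (FAK) however rare adhesions appear, and the resulting proliferation could cancel junctional suppression. Our endpoint, log(strained EdU fraction/resting EdU fraction), will therefore be compared across vehicle, FAK inhibitor, inhibitor with control siRNA, and inhibitor with α-catenin siRNA. Both chambers of each pair will be treated continuously from two hours before loading. A negative value revealed by inhibition and erased by α-catenin depletion will support masked junctional suppression. Because published findings conflict, we will allow for either direction and verify FAK activation and its blockade by phospho-FAK staining.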